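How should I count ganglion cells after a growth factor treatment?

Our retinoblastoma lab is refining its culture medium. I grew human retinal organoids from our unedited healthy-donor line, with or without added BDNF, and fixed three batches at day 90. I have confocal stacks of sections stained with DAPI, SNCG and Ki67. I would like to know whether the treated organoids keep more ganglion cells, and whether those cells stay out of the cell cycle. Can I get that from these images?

Best answer: The usual approach is to count SNCG-positive cells and score Ki67 among them, and its flaw is that it trusts one marker to identify a cell. That fails in RB1-deficient human retinal tissue, where proliferating, tumor-like cone precursors also stain for SNCG. Ganglion cells can then seem to multiply while their share is falling. Such material needs a cone marker read in the same cell, so that double-positive cells can be set aside.

Your organoids, however, come from an unedited healthy donor. With RB1 intact, cone precursors leave the cell cycle, and that tumor-like population does not form. Go ahead with the images you have.

1. Code the files so that you cannot see the treatment. Sample sections at regular intervals through each organoid, using the same rule for both media.

2. Outline the neural retina and set SNCG and Ki67 thresholds from your staining controls. Keep them fixed within each staining run.

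3. Follow each cell through the stack. Count it when an SNCG-positive cell body surrounds its own nucleus, and ignore passing axons. Expect most of these cells to lie basally.

4. Score Ki67 in that same nucleus. The cycling fraction is the number of cells positive for both SNCG and Ki67 divided by all SNCG-positive cells. It should be close to zero, so inspect apparent positives for an overlapping progenitor nucleus.

5. Report ganglion cells as a share of retinal nuclei and as an estimated number per organoid, because growth of other cell types can shift a percentage.

6. Compare the media using one value per organoid, and account for batch in the analysis.

If the treated organoids consistently contain more SNCG-positive cells, you can read that as more ganglion cells at day 90. There is no need to restain.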